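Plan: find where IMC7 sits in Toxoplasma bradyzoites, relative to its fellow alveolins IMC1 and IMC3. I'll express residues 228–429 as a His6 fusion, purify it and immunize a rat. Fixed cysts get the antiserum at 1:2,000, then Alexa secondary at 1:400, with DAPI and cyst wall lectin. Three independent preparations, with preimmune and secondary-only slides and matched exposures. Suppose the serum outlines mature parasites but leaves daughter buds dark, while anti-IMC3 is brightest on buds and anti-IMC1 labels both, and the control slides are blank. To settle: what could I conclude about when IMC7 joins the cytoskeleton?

Immunofluorescence staging of the inner membrane complex was developed largely on tachyzoites, which are readily permeabilised and divide rapidly and fairly synchronously within a vacuole. It relies on antibodies reaching internal buds, recognising the intended protein, and sampling stages that can be put in order.

Access is the first concern, since bradyzoites lie behind a cyst wall and within a dense matrix. Poor penetration could leave internal structures dark, but anti-IMC3 and anti-IMC1 label the buds, so antibodies evidently reach them. Selective masking of IMC7 remains conceivable, although it would have to hide most epitopes recognised by a polyclonal serum across roughly 200 residues. That is less likely than low abundance.

Specificity is the second concern, because alveolins share related repeats, and blank preimmune and secondary-only slides cannot exclude cross-reactivity induced by immunisation. The pattern is informative, however. Substantial binding to IMC1 or IMC3 would light up the buds, and it does not. A misleading result would require the serum to miss its own immunogen in buds while recognising another protein confined to the mature cortex. Some additional binding to a late alveolin is possible, but would not explain away the dark buds. A tagged line or knockout would establish identity formally.

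Timing is where cysts differ most. Bradyzoites divide infrequently and asynchronously, so a mature-looking cell could be hours or many days old. This preserves the order of events but prevents assigning a precise delay.

The supported conclusion is that IMC7 joins the cortical cytoskeleton late, after daughter assembly, at or following emergence, whereas IMC1 and IMC3 are incorporated during budding. It is therefore best read as a marker of the mature cytoskeleton, absent or below detection in buds. These images do not establish when the protein is synthesised or exactly how long after emergence it arrives.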